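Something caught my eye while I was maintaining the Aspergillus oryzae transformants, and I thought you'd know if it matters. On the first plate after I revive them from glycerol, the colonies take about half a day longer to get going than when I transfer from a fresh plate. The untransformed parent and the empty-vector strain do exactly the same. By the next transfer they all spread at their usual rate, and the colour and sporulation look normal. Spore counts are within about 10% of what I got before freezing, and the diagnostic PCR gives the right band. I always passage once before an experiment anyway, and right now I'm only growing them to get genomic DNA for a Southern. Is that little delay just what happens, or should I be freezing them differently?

That little delay is normal, and I wouldn't change how you freeze them. Spores coming out of glycerol need time to recover before they germinate, and some don't survive the thaw, so the first plate starts a little behind one inoculated from a fresh culture. The parent and empty-vector strain do the same, so it has nothing to do with your construct, and everything is back to normal after the passage you already do.

Go ahead with the Southern, since the lag has no bearing on the DNA. For a good prep:

1. Inoculate spores from the passaged plate into 50 to 100 mL of your usual rich medium and shake at 30°C for about 18 to 24 hours. Young mycelium gives cleaner DNA with less polysaccharide.
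2. Filter, rinse and press the mycelium dry before grinding it in liquid nitrogen. Avoid vortexing the lysate so that the DNA stays long.
3. Allow about 5 to 10 µg of RNase-treated DNA per digest, and prepare the parent alongside as your control.

When you go back to the stocks, scrape a little from the frozen surface and return the tube straight to the freezer, which spares it repeated thawing.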